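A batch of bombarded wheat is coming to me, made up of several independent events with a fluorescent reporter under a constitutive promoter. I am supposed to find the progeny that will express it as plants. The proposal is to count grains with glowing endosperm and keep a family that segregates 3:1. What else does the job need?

Fluorescence in endosperm shows expression in endosperm only, even at 3:1. In bombarded emmer with mostly multicopy Act1-GFP, glowing grains can yield dark seedlings, occasionally throughout a family. In other wheat material that is a risk to check.

I will keep several events and germinate about 30 glowing grains from each, with some dark grains and wild type for comparison. If all the glowing grains give fluorescent seedlings, I will sort on endosperm with spot checks. If a few fail, I will select seedlings, and if most fail, I will change events.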